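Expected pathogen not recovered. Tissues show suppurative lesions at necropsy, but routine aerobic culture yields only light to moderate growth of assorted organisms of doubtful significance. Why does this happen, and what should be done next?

Usually the causal organism was dead or scarce in the material sampled, or could not grow under routine conditions, leaving only contaminants and post-mortem invaders. Prior antimicrobial treatment and sampling the centre of old pus are the commonest reasons. Next come anaerobes and fastidious or slow growers, such as Fusobacterium, Trueperella, Actinomyces, Histophilus and Mycoplasma, followed by losses through delay, freezing or overgrowth.

The quickest way to separate these is a Gram smear of the lesion, read alongside the treatment history. Plentiful bacteria of one form that are missing from the plates suggest killed or fastidious organisms. Mixed rods and filaments, especially with a foul smell, suggest anaerobes. Neutrophils without visible bacteria point towards treatment, low numbers or Mycoplasma. Add a modified acid-fast stain for branching filaments, and Ziehl-Neelsen and fungal stains if the lesions are pyogranulomatous.

Reincubate the existing plates and inspect them for pinpoint colonies. Then reculture retained tissue, searing the surface and taking the abscess wall or active margin with sterile instruments. Set up blood and chocolate agar in 5 to 10% CO2 at 35 to 37 °C, and prereduced anaerobic blood agar, holding them for five to seven days, or up to two weeks for Actinomyces or Nocardia. Colistin and nalidixic acid agar helps uncover Gram-positive organisms, while Mycoplasma needs its own medium or PCR. If the host and lesions suggest tuberculosis, brucellosis, tularaemia or melioidosis, stop bench work and consult a reference laboratory first.

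Should that fail, histology with a tissue Gram stain will show which organisms are associated with inflammation and guide targeted PCR. Broad-range 16S sequencing is useful on cleanly collected tissue but is hard to interpret in mixed samples.

Report the present result as mixed growth of doubtful significance that does not exclude bacterial infection. From the next case, ideally fresh and untreated, collect a piece of tissue a few centimetres across for same-day culture, with portions frozen and fixed.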